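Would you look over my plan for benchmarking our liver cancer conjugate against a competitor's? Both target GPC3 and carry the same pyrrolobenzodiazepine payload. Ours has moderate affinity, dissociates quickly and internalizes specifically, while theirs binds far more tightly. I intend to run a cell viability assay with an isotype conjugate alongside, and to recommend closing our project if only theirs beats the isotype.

That result wouldn't justify closing it. A conjugate like yours can match isotype on a plate yet keep tumors suppressed at low doses that let them regrow under tighter binders.

Compare all three in one xenograft model, with loading and molar doses matched. Generous dosing produces ties, so test a fully active dose and one about threefold lower, continuing downward until theirs only partly controls growth. Track tumors for six to seven weeks. If yours beats isotype, holds at least as long as theirs and proves tolerable, continue the project.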